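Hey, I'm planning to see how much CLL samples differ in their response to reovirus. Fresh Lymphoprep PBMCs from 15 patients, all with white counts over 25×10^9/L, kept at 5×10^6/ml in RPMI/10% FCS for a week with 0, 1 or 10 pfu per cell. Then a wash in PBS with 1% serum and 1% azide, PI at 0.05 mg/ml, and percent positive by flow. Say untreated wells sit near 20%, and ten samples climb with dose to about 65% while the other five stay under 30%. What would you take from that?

A rise from 20% to 65% is large, but it's worth asking whether virus-induced clumping could produce it, since an aggregate containing one dead cell can score as one positive event. If true death stayed at 20%, turning every event into a random doublet would give only 36% positive. Reaching 65% would take roughly five cells in every event. That would be obvious on scatter and pulse width, and ordinary singlet gating would exclude most of it, so it is an unlikely explanation.

PI also doesn't tell you which cells died. At these white counts, though, the mononuclear fraction should be mostly CLL cells, and the normal minority is very unlikely to supply an extra 45 percentage points. Finally, dead cells can fragment over a week and drop out of the count, making a sample look less responsive. To disguise 65% death as under 30%, more than three quarters of the dead cells would have to vanish, and do so selectively in those five samples. That is unlikely with identical handling and a gate that includes shrunken cells.

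I would take this as real variation between samples in their response to reovirus. Ten of the fifteen show dose-dependent death, with viability falling from about 80% to 35%, a relative drop of roughly 56%. The other five respond weakly or not at all at up to 10 pfu per cell over seven days. The assay doesn't say whether death comes from viral replication or from activation of immune cells in the culture, nor does it predict clinical response, but it does answer your question about how much the samples differ.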